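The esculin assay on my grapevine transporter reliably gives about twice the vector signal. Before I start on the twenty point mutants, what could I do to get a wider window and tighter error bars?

I'd start with expression, esculin concentration and washing, which usually offer the biggest gains.

1. Use a strong promoter such as PMA1 on a multicopy plasmid, and harvest selective cultures at a consistent OD600 near 0.8.
2. Compare 1, 2, 4 and 8 mM esculin at pH 5, since 1 mM leaves a low-affinity SUT4 type mostly unoccupied. More won't always help, so check against vector at each concentration and confirm that 20 mM sucrose competes.
3. At 30 °C, tune the pH and compare 15, 30 and 60 minutes. Pick the best separation while uptake is still linear, so partial defects show.
4. Wash three times in cold buffer, then transfer to a fresh black plate to reduce carryover.
5. Read at about 367 nm excitation and 454 nm emission, subtract cells without esculin, and divide by each well's OD600.

Run three independent transformants in triplicate, with wild type and vector on every plate. If the window stays narrow, try flow cytometry or labelled sucrose. Tag the parent construct before mutagenesis so you can distinguish poor expression from poor transport.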